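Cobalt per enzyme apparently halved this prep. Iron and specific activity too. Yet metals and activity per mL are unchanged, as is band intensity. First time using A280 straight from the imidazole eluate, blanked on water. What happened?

Your protein concentration is almost certainly overestimated about twofold, and the enzyme is fine. Cobalt per enzyme, iron per enzyme and specific activity are all divided by that one number, while everything that doesn't depend on it is unchanged.

The likeliest culprit is the water blank. Imidazole at 250 to 500 mM commonly contributes a few tenths of an absorbance unit at 280 nm, sometimes more, largely from impurities. The cofactors may also contribute, since corrinoids and iron-sulfur clusters absorb at 280 nm and a sequence-based extinction coefficient ignores them. That matters particularly if earlier preps were measured by Bradford.

You can sort it out in under an hour:

1. Read the elution buffer against water, ideally from the same bottle, and subtract that from your eluate reading, allowing for any dilution. If it accounts for about half, you have the whole explanation. For a gradient elution, match the imidazole concentration of your fractions.
2. Measure the protein by your previous method, alongside an earlier prep if you have one. Bradford tolerates imidazole well, with the same buffer in the standards, whereas BCA suffers interference from both imidazole and reductants.
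3. If the values still disagree, desalt a small aliquot, spin it, and scan from 250 to 700 nm against the desalting buffer. Broad visible bands indicate cofactors that will also inflate A280. A sloping baseline that drops after spinning indicates scattering from aggregates.

Then recalculate all three ratios with the corrected concentration. They should return to their usual values together, with no need to repeat the prep or reconstitute anything. Also revisit any experiments dosed using the inflated figure, since they received about half the enzyme you intended.

If you'd like to keep using A280, read after desalting and calibrate it once against your usual assay, or against amino acid analysis if you need absolute metal stoichiometry.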